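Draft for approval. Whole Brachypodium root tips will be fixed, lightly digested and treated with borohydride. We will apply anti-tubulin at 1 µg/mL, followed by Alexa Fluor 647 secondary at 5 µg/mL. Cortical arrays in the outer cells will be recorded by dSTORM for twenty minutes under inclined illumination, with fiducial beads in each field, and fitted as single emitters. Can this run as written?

Comments. Drift is the obvious concern over twenty minutes, but the beads allow its correction.

Less obvious is the pairing of dense label with illumination that penetrates the sample. Wherever molecules are located one by one, surplus label makes flashes coincide and lays an unfocused glow beneath them.

Here the surplus would be secondary antibody, on bundles and deeper in the tip. Good arrays could reconstruct as smears, and the species be written off as unsuitable. Ordinary doses of 1-10 µg/mL can have this effect in whole Arabidopsis roots, where about 0.04-0.1 µg/mL can work far better. Even there, laboratories disagree, and for a grass it is only a suspicion. A dilution series should settle it.

1. Keep the primary at 1 µg/mL throughout.
2. Stain separate tips with secondary at 0.02, 0.04, 0.1, 0.4 and 5 µg/mL.
3. Record them identically, look for haze and overlapping blinks, and calculate precision with background included.
4. Adopt the most precise condition that retains continuous filaments. If blinks are isolated but filaments are broken, step back up and inspect the fixation.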